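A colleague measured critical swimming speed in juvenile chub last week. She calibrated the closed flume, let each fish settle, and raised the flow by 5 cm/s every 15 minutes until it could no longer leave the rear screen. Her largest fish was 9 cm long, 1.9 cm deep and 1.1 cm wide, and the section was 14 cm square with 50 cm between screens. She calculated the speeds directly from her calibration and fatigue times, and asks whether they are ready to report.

The largest chub occupies less than 1% of the section, so her ordinary calculation is appropriate. Trouble arises when fish approach the traditional 10% blockage limit. There, uneven acceleration of water and restrained tail movement probably combine to lower critical speed by roughly a fifth, and the standard correction recovers little. The following checks show that her setup is well clear of that.

1. **The body area is small.** Using A = π × depth × width/4 gives 1.64 cm². Dividing by the section's 196 cm² gives a blockage of about 0.8%, and the smaller fish block less.

2. **The width is ample.** For accurate absolute speeds, the target is about 2% blockage. The required side is √(1.64/0.02), which rounds up to 10 cm. She had 14 cm.

3. **The length is sufficient.** Fish should have at least four body lengths for bursting and recovering position, here 36 cm. Hers had about five and a half.

4. **Correction is immaterial.** With length L, maximum thickness T and fractional blockage b, the multiplier 1 + 0.4(L/T)b^1.5 adds only about a quarter of one percent. She can leave the speeds uncorrected and say so.

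5. **The usual formula applies.** For each fish, critical speed in cm/s is the last fully completed speed plus 5 × t/15, where t is the number of minutes swum in the unfinished step.

6. **The results can be written up.** She should give their mean and spread, together with fish sizes, water temperature, section dimensions, blockage, increments and the fatigue criterion. Sizing guidance rests on juveniles of a single species, so these details help readers compare her setup with their own.

Nothing here calls for a larger flume or repeat runs. Her section is already roomier than the reference one would use to validate a compact design, and she should report the speeds as calculated.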